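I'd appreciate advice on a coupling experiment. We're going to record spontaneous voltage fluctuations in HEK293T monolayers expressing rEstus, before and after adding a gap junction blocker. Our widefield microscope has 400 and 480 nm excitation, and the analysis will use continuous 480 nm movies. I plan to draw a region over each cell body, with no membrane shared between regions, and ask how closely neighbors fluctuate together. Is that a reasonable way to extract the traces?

Yes, cell-body regions suit this experiment. Region choice becomes a concern when rEstus is used to estimate absolute voltage from F480/F400. Internal spots that are bright at 400 nm then pull the ratio down and make cells seem too depolarized against a membrane calibration. Your correlations use F480 alone, so that extra signal never reaches them. Your regions also share no membrane, which keeps the same patch of sensor from being counted in two traces.

1. Draw the cell-body regions as you have planned.
2. Extract the mean intensity of each region in every frame, and subtract background.
3. Correct any slow bleaching trend and express each trace as ΔF/F0 = (F − F0)/F0, where F0 is its baseline.
4. Cross-correlate the traces of each neighboring pair, recording the peak correlation and its lag.
5. Use the same frame rate, recording length and processing before and after treatment, and compare the correlations to see whether the blocker reduces synchrony.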